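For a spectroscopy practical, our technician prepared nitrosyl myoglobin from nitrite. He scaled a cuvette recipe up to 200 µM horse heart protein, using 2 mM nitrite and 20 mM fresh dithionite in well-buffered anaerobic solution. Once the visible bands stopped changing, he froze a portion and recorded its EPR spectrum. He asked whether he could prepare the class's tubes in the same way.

He can. The concern with concentrating a nitrite-derived nitrosyl is that some proteins keep releasing NO and consuming electrons. If only a few equivalents of reductant are present, the supply runs out and much of the heme ends up without NO. An excess of an NO donor is then needed to keep the site filled.

Here, dithionite is in a hundredfold excess over heme, so the sample is not short of electrons. Ferrous myoglobin also holds NO very tightly. A donor and an extra hour of waiting would bring no useful gain.

He should make the batch as before, confirm that the visible spectrum has settled, and divide it among matched tubes. Each should be capped and frozen without exposure to air. Fresh dithionite matters because its solutions deteriorate quickly.

To give the students a reference concentration, he should record one tube and a Cu-EDTA standard at the same temperature under nonsaturating conditions. Multiplying the standard's concentration by the sample-to-standard ratio of double integrals gives the approximate nitrosyl concentration.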